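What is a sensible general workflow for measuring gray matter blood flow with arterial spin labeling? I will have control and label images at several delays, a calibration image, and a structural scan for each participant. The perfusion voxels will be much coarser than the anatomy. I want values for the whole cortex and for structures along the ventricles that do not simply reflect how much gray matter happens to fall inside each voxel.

Nearly everything you want to measure borders cerebrospinal fluid (CSF). That matters because standard partial volume regression allows signal only in gray matter (GM) and white matter (WM). Whatever lies in the fluid spaces ends up credited to tissue.

Start by segmenting the structural scan and transforming all three volume fractions to the perfusion grid. Next, take a 5 × 5 in-plane window around each voxel and find the least-squares solution of

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Here ΔM is control minus label, the p values are the fractions, and the m values are the signals to estimate. Do this for every delay, including short ones where the extra term can add noise. Use only GM and WM in windows with almost no CSF, where a third coefficient is unstable. Then calibrate and quantify mGM as normal. No additional scan is required.

Estimates drop near sulci and ventricles, even at ordinary delays. For smoothed 3 T images of healthy adults, the two models differ by around a tenth in cortex and three tenths in the choroid plexus. Labeled water does enter CSF, and both it and arteries crossing the fluid are likely contributors, though the water's role is less certain in cortex. Nobody has tested whether tissue signal displaced by blur or poor segmentation is responsible, in which case the term would remove real perfusion. Its accuracy advantage has been shown in simple simulations lacking arteries.

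Avoid treating mCSF as an exchange measurement, because its peak comes much too early. Measuring exchange takes echo times of about 1.3–1.8 s.

Last, rerun any conclusion about fluid-bordering tissue without the term. Agreement does not exclude shared errors, and disagreement does not pick a winner. When they agree, report the three-compartment fit. Otherwise keep the term, review segmentation, match map blur to image blur, and report both.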